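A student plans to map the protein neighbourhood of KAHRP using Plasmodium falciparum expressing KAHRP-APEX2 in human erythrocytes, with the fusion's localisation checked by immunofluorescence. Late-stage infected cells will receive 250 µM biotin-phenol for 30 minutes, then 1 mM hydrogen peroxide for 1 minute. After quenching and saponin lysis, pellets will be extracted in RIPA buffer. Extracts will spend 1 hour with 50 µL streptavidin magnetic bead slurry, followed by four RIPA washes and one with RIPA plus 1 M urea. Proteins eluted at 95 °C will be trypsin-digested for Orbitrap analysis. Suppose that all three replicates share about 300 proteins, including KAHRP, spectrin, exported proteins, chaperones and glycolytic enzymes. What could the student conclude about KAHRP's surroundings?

The student could conclude only that these 300 proteins are reproducibly recovered on the beads. The list is a set of candidates, and it does not show which of them lie near KAHRP.

The difficulty is that nothing measures what the beads collect without labelling. RIPA and 1 M urea remove much of the loosely bound material, but an Orbitrap can readily identify hundreds of proteins from what remains. Background could therefore account for a large share of this list. Replicates do not help, because the same abundant, sticky proteins return each time, and immunofluorescence shows only where the fusion sits.

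The identities do not settle it either. Spectrin is a known KAHRP partner, but it is also very abundant in a saponin pellet. Chaperones and glycolytic enzymes are classic bead contaminants, yet exported chaperones and membrane-bound host glycolytic enzymes could be real neighbours. The same list could arise whether labelling worked well or barely at all.

The student should process matched samples in triplicate without biotin-phenol, along with untagged parental parasites given both reagents. The first measures bead binding, and the second also covers any APEX2-independent labelling in these haem-rich cells. A streptavidin blot should confirm that labelling depends on the fusion. Proteins quantitatively enriched over both controls can then be called candidate neighbours, meaning that they were probably within a few tens of nanometres of KAHRP during the pulse.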